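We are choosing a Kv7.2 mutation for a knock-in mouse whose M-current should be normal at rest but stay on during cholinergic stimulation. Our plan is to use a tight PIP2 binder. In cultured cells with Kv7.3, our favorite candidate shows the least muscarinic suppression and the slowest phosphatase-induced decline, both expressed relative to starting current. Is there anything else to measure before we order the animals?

Measure absolute resting current. A mutant can withstand both treatments yet require more PIP2, possibly through slower exchange, leaving your mouse short of M-current. Record candidate and wild-type heteromers at +40 mV with and without PIP5K, which raises PIP2, keeping channel DNA constant. Divide mean current density with kinase by that without. You want healthy basal density and a small ratio. Reject a candidate that starts low and rises to wild-type levels. Few such mutants are known, so verify your choice with an excised-patch diC8-PIP2 titration.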